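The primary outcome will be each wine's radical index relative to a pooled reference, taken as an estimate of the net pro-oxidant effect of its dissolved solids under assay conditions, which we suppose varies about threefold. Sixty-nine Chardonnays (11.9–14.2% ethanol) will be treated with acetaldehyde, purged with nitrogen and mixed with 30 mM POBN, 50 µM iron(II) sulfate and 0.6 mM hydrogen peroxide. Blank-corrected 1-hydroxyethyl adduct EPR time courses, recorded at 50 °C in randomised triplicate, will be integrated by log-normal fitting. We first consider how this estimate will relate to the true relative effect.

Iron(II) and peroxide generate an oxidant, largely hydroxyl radical, that converts ethanol to the 1-hydroxyethyl radical trapped by POBN. Dissolved constituents raise the signal by sustaining iron cycling and lower it by intercepting radicals or removing adduct. The integrated time course reflects the balance of these actions, which is the net effect we intend to measure.

Because ethanol is the source of the trapped radical, its variation between wines could in principle be mistaken for an effect of their solids. However, 11.9–14.2% corresponds to roughly 2.0–2.4 M, thousands of times the peroxide concentration and far above that of any competing solute. Ethanol will capture most hydroxyl radicals in every wine, so radical production is limited by the iron and peroxide chemistry. We roughly estimate that the share it captures will differ by only a few percent across the set. Even if the signal were directly proportional to ethanol, the extremes would differ by just 19%, against an expected threefold spread. This could swap close neighbours in the ranking, but would neither create nor conceal the overall pattern.

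The preparation also limits other differences unrelated to the solids. Acetaldehyde binds free bisulfite, and purging evens out dissolved oxygen. Reagent concentrations and temperature are common to all samples, blank correction removes background, and randomisation keeps instrument drift from tracking particular wines. Dividing by the pooled reference cancels the shared scale factor for instrument response.

We therefore expect the index to track the true relative effect closely, without an ethanol correction. Values above one will indicate a greater net pro-oxidant effect than the pool, and values below one a smaller effect, with triplicate scatter setting how finely wines can be separated. A roughly threefold range in the index will be read as a real difference of about that size under the assay conditions.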